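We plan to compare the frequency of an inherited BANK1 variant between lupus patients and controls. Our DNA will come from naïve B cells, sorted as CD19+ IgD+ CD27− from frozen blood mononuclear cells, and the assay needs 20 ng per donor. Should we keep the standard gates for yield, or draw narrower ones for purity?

Whenever two groups are sampled through an imperfect filter, it is fair to ask whether different things get through. Your gate can admit memory cells in proportions that vary with disease, making a shift in composition look like a change within naïve cells. Findings differ among labs, so anyone comparing expression or function should check receptor mutations in their fractions.

To mislead you, however, the stray cells must differ in the property being measured. A donor's naïve and memory cells carry the same inherited BANK1 alleles. Even a heavily mixed fraction would give the same genotype.

Keep the standard gates. Narrowing them with CD20, CD21 and CD24 would discard DNA without improving the answer, so collect enough cells for your 20 ng and genotype as usual.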